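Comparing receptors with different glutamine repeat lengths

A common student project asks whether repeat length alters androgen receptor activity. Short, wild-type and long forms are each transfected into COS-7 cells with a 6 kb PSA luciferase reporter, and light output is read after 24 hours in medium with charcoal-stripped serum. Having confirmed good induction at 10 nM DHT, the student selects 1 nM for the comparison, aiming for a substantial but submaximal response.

The reporter was validated at 10 nM but will be used at 1 nM, and on the PSA promoter that interval can contain nearly all the induction seen so far. Expect only 1- to 2-fold at the lower dose, where different receptors may look alike simply because none activates the reporter. DHT's high affinity is a poor guide, since the position and steepness of the curve depend heavily on the promoter. A tandem-element construct in the same cells can give roughly twentyfold induction at 1 nM.

Begin by mapping both reporters from 0.1 to 100 nM, with vehicle and extra points at 2, 3 and 5 nM. This local check matters because agreement between laboratories is incomplete. Use the tandem construct for the low-hormone comparison, and confirm differences on PSA at doses where it clearly responds.

Divide each signal by receptor protein and refer it to wild type in vehicle. Report the percentage difference, 100 × (variant / wild type − 1), without hormone and at several responsive doses, because its sign can change along the curve.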